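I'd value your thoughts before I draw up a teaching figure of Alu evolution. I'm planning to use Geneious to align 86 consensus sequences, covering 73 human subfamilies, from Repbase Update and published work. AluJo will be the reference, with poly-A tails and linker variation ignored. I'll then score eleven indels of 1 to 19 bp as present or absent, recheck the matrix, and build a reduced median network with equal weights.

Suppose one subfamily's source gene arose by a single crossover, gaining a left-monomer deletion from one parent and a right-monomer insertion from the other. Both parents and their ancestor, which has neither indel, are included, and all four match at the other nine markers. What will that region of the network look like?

You should get a four-sided loop, with the ancestor and the recombinant at opposite corners and the two parents at the other two.

The nine matching markers contribute nothing here, so I can write each subfamily using just the deletion and the insertion. The ancestor is 00, one parent is 10, the other is 01, and the recombinant is 11. Each parent is one step from the ancestor and one step from the recombinant. With all four combinations present, no tree can connect them unless one marker changes twice, so the network displays the alternatives as a square. One pair of parallel edges represents the deletion, and the other pair represents the insertion. All four corners are in your dataset, so no inferred median nodes are needed.

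Would the reduction step break the loop? It needs grounds for treating one character as the likelier to have changed twice, such as a conflict with a substantially heavier set of characters. Here, one indel conflicts with one other of equal weight, so I expect the square to survive at the usual threshold. Any other subfamilies with the same profiles will simply share those corners.

For the figure, label the edges by indel and add arrows from both parents to the recombinant. The caption should explain that the arrows come from the history you specified, since an indel arising twice could produce the same square.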